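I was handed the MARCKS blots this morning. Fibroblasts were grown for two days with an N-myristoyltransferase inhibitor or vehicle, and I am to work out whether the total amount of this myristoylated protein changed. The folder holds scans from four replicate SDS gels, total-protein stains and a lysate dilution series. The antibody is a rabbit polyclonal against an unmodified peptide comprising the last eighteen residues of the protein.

Myristate can nearly abolish blot detection by a serum raised against an unmodified N-terminal peptide, even one that omits Gly2. The evidence is slim, but with such a serum I would check against a distant epitope, since the inhibitor could brighten the band without adding protein. Our immunogen is already at the C-terminus, far from the lipid, so both forms should be detected alike. I will quantify as usual, confirming linearity from the dilutions, dividing each band by its lane's total protein, and comparing inhibitor with vehicle across the replicates.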